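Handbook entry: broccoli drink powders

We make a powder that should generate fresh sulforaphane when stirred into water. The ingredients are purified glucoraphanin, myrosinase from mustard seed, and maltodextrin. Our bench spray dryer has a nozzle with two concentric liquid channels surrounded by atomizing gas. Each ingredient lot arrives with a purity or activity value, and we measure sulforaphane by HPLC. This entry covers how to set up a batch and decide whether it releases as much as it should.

Feed glucoraphanin through the inner channel and myrosinase through the outer. Sheltering the enzyme in the core seems safer, but reaction during drying can cost more than heat damage. The small substrate probably diffuses inward, where enzyme would stay wet and active longest. Enzyme fed outside tends to remain at the surface, which solidifies first. With garlic alliinase and alliin, expect the reverse arrangement to lose upwards of a fifth of the yield. The settings below come from that pair and are starting points here.

1. Prepare both feeds with 3% maltodextrin, which helps preserve enzyme activity.
2. Use substrate at 1–4% of carrier mass and an enzyme-to-substrate mass ratio near 1:10, adjusted for activity. Too little enzyme limits conversion, while a large excess adds nothing.
3. Pump each feed at 2.5 mL/min, with substrate inside. Use a 120 °C inlet and an outlet no hotter than 50 °C, so the enzyme needs little shelter.
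4. Dissolve a sample, allow an hour, and assay it, confirming that conversion has finished. One glucoraphanin gives at most one sulforaphane, or about 0.41 mg per mg of the free acid.
5. Assay a blend of separately dried enzyme and substrate powders at matching loadings. These cannot have reacted in the dryer, so a good batch matches them.
6. If yield is low, add fresh myrosinase to the dissolved sample. Recovery means active enzyme was limiting. No recovery indicates that substrate was already lost, so check the feed connections and moisture exposure.
7. Store the powder sealed and dry, because humidity also starts the reaction. Leucine at 10% offers only brief protection.
8. Run both channel arrangements before fixing the recipe. The evidence covers only one pair, carrier and dryer, and the advantage may vanish if your enzyme reacts slowly or is easily damaged at the droplet surface.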